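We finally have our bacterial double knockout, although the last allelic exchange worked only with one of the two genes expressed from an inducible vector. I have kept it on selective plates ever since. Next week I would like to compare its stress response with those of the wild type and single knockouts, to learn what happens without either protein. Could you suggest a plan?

Start by trying to lose the vector, because the finished knockout may live without it. Merely withholding inducer risks leaky expression and leaves drug and plasmid effects.

Passage for several days without antibiotic or inducer, pick the earliest drug-sensitive colonies, and verify deletions and vector loss by PCR. Sequence the parent and the knockout before and after curing. Test extra mutations by restoring each gene in the knockout and disrupting it in the parent. Then compare stress response and growth among plasmid-free strains without additives.

Viability is not guaranteed. If curing fails or yields very sick or suppressor-dependent cells, deplete and measure residual protein.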